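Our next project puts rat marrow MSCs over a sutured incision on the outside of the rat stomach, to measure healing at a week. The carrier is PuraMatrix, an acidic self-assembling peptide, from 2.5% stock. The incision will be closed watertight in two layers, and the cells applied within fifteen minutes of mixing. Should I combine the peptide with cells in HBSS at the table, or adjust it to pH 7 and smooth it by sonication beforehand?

People will ask about gastric juice digesting the coat, but a watertight closure keeps that on the other side of the wall.

The real difference between the options is when the material assembles. Something that forms its network on a surface can become one continuous layer. If it forms in a tube and is then broken up, it probably arrives as fragments that movement can carry away, however smooth it looks.

The stomach churns and rubs against its neighbors, so I suspect that the pH 7 preparation would be lost, and I would wrongly decide that MSCs don't help healing. On the beating heart, this is what happens. NaOH clumps the peptide and increases cell death, while sonicating the clumps gives good viability and a gel that clings to a slide yet is almost gone from the organ in an hour. The stomach needs its own test.

I'll take the first option and add no base, since these MSCs tolerate the resulting pH 4–5 for an hour. For 0.9% final peptide, I'll make 29 µL of sonicated stock up to 40 µL at about 10% sucrose, then gently add 40 µL of cells in HBSS just before spreading. Before the healing study, I'll apply labeled cells, close the abdomen and look after an hour. If the approach transfers, they should still cover the suture line.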